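Does an empty plate mean that nothing happened? In phage work, a bacterium can produce new phage without ever showing a plaque, because plaques need successive infections to travel through agar. Scoring plaques alone makes the host range look too narrow.

In fungal crosses, fusion is often scored by colonies that inherit drug resistance from both parents. Some mutants fuse perfectly well but yield few colonies, probably because growth fails afterwards. Both assays see an event only if sustained multiplication follows it.

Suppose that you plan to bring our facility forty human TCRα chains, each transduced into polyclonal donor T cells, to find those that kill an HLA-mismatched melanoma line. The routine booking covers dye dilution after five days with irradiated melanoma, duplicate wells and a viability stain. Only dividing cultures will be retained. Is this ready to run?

Dye dilution also depends on multiplication, so a T cell that kills without dividing resembles the host with no plaque. Useful chains could be thrown away. In mouse screens, tumor stimulators can miss about half, possibly through poor costimulation, but the evidence is limited and we can only suspect the same of human cells.

We would amend the booking. The mouse remedy is a parallel screen against splenocytes with the tumor's MHC haplotype. Your nearest equivalent is growth-arrested blood mononuclear cells matched to the melanoma's HLA, starting at three per responder, with autologous controls. Retain chains that pass either screen. Any additional HLA mismatches can produce irrelevant hits, so let direct melanoma killing decide. Include several double negatives in that assay, which should show whether killers are still escaping.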